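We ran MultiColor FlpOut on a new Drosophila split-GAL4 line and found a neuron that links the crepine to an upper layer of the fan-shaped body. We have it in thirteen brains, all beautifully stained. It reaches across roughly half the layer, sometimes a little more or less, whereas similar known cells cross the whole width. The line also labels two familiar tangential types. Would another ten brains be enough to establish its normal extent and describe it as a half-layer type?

Spend that effort on an independent source. A split-GAL4 line can apparently truncate arbors, and more well-stained brains would simply repeat the error. The evidence is limited, so test your line by comparing its two familiar types with their counterparts in other lines. Shortening of both would implicate it. Then find your neuron by its soma, tract and crepine arbor, using a driver sharing neither hemidriver or electron microscopy from another genotype. Accept half coverage only if it recurs there. Meanwhile, report a putative form from one line and model both half and full widths.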